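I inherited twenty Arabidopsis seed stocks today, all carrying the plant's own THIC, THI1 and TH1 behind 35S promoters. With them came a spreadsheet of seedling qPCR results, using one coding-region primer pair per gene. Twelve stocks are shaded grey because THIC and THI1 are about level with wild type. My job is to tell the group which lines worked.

What does a grey row actually tell me? It says that native plus transgenic RNA is normal. I could get that from a dead transgene or from an active one with the native copy turned down. Even THI1, with no riboswitch, seems able to fall this way. A grey line could hold over ten times the normal free thiamin, so all twenty stay.

I need assays against transcribed sequence found only in each construct, blank in wild type and calibrated to a weak confirmed overexpressor. I'll harvest each plate for both RNA and metabolites at the same hour.

For LC–MS/MS, I'll split the extracts and treat half with phosphatase. Untreated thiamin plus its monophosphate and pyrophosphate should equal treated thiamin in moles, giving total B1. Free thiamin gets its own column because it starts as only a few percent of that total. I'll include the precursors too, since plentiful HET with little HMP would suggest a pyrimidine shortage.

Today I'll report that the grey lines may be active and thiamin-rich, with measurements still to come.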